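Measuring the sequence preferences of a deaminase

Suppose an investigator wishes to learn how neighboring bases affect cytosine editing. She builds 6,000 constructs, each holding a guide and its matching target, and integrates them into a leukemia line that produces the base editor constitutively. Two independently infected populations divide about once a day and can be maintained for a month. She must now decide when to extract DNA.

Waiting the full month seems sensible because edits are irreversible. Yet the population changes as it grows, and from about the third week's end, editing can decrease and replicates diverge, however many cells are carried. Editor toxicity is a plausible but unproven explanation.

She should center collection on days 10, 14 and 17. Because this interval is not established across cell lines, days 3, 6, 21 and 27 serve as checks. She then identifies consecutive harvests with near-peak editing and agreement between days and replicates. Within each replicate, each cytosine's estimate is its edited reads summed over those harvests, divided by its summed total reads.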